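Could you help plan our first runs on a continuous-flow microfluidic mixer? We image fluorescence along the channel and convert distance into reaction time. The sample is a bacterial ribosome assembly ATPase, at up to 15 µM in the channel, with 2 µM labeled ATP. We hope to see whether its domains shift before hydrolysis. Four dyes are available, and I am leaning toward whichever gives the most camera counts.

Each position in your channel reports the summed emission of bound and free nucleotide. When a domain shift is followed promptly by cleavage and dissociation, brightening and dimming develop over the same distance. The profile can look level even with excellent counts, so I would proceed as follows.

1. Obtain all four diphosphates and measure their binding kinetics. Fit kobs = kon[diphosphate] + koff, check koff by competition with excess ADP, and take koff/kon as Kd.
2. Rank the dyes by product occupancy, roughly 15/(15 + Kd) with Kd in µM. This choice matters most. A Kd around 1.5 µM holds about nine-tenths on the protein.
3. Confirm that the leading triphosphate is hydrolyzed and binds several times faster than the next step.
4. Flow its diphosphate with enzyme under the same conditions. Matching final intensities support a common product complex.
5. Measure cleavage in timed quenches. A shift that limits cleavage will have the same rate, so also image ATPγS carrying that dye. If the slow change remains while the nucleotide exits uncleaved, the shift probably precedes hydrolysis.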